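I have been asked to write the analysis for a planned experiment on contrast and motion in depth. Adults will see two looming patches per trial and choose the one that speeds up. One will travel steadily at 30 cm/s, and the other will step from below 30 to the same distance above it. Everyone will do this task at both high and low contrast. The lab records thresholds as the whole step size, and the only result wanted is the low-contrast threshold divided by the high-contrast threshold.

Does it matter that we record the whole step? It would if I were comparing it with ordinary discrimination of steady speeds, because a symmetric step is double the gap between intervals and makes equal sensitivity look like a deficit. Here, though, both thresholds come from the same step design. Halving the numerator and denominator would leave the requested ratio untouched. I will keep the lab's scoring, read both thresholds at 75% correct, and report the low-to-high contrast ratio with its confidence interval.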